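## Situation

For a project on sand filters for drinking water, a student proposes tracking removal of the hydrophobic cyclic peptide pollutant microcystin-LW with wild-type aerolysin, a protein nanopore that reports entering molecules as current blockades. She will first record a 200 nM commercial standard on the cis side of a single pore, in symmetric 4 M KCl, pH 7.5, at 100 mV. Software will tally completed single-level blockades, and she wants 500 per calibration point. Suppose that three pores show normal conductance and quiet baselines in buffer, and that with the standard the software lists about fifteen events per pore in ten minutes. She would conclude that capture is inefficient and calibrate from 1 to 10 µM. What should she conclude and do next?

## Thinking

Fifteen events in ten minutes means that 500 would take over five hours, so I see why she wants more analyte. That remedy works, though, only if the pore spends most of its time open and waiting.

Faulty pores are an unlikely explanation, since three have normal conductance and agree. Poor capture is plausible, because the peptide is a bulky ring and, from its known chemistry, negatively charged at this pH. Loss to the chamber walls or bilayer is also possible for a hydrophobic compound in 4 M KCl. Both would leave long stretches of open-pore current, but she has reported only a software count, and her quiet baselines were recorded without the peptide.

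Consider what that software omits. A blockade with several levels is not counted, and neither is one that has not ended. A hydrophobic ring in concentrated salt could lodge in the pore for tens of seconds, or shift between positions while there. Fifteen listed events could then come from a pore that captures readily and is occupied for most of the recording. All three pores would agree, because the sticking would be a property of the molecule.

In that case, moving to 1–10 µM would shorten only the already brief open intervals. The count would barely rise and might fall, and a filter removing most of the toxin could appear to remove none. I cannot tell that this is happening, but it is a serious risk, and I am sure the tally alone does not demonstrate inefficient capture.

Her existing recordings can separate these readings. She should look at the raw traces, measure the fraction of time at the open-pore level, and divide all entries, including unfinished and multilevel ones, by that open time. If the pore is mostly open and entries really are rare, her higher range is reasonable. If it is mostly blocked, she should stay at or below 200 nM, clear long blockades with brief voltage reversals, and calibrate on captures per open time. Have her read the traces before raising the concentration.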